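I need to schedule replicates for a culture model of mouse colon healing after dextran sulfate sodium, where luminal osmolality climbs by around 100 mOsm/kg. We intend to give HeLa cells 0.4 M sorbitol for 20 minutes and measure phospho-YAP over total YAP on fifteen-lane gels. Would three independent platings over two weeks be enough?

Before counting platings, I notice that the treatment is much harsher than the condition it represents. Changing intensity can change which pathway dominates, and replication can't correct that.

We'd be applying four times the colon's rise. Three platings might agree beautifully that YAP phosphorylation increases, and we'd attribute a severe-stress response to healing tissue.

The matching dose is 0.1 M, which can lower phosphorylation and raise target expression through OXSR1, apparently independently of NLK. From 0.2 M upward, phosphorylation rises. The literature is inconsistent and the effect size uncertain, so I can't fix the replicate number yet.

Week one will be a repeated pilot of 0, 0.05, 0.1, 0.2 and 0.4 M, at equal density for 20 minutes, with CTGF and CYR61 transcripts checked in extra wells. I'll then size the main experiment from the change and scatter at 0.1 M, and run it at that dose.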